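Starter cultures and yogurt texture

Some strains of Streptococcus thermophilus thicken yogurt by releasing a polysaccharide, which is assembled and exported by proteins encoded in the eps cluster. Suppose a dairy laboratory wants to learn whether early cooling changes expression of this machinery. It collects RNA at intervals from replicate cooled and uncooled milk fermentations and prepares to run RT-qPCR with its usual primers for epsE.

A qPCR signal comes from one short stretch of RNA, whose abundance reflects both synthesis and decay. Both can vary along an operon, so cooling might lower one gene's message, raise another's and spare a third. An unchanged epsE signal therefore describes epsE alone.

Give each eps gene its own assay, and plot its normalized cooled-to-uncooled ratio through time, with confidence intervals, next to polysaccharide per cell. Speak of a pathway response only where the genes agree. Otherwise, describe them individually and identify those that follow the polysaccharide.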